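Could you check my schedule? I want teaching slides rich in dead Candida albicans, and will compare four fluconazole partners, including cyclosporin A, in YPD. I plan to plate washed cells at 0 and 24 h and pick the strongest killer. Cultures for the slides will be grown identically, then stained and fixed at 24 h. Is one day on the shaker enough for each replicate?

Drug carried onto the agar would be the usual worry, but your wash deals with that.

More interesting is that you are choosing a treatment by its opening effect, which can mislead because effects often wear off as exposure continues. Fluconazole plus cyclosporin A can look excellent at 24 h and regrow by 72 h, so anyone seeking lasting killing must rank on 72 h counts.

That reversal requires survivors to have further time in which to multiply. Yours will be fixed at the very hour at which you compared them, so the count describes the material you will use. Book one day per replicate, run all four partners alongside untreated and single-drug controls, and choose by the 24 h reduction.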